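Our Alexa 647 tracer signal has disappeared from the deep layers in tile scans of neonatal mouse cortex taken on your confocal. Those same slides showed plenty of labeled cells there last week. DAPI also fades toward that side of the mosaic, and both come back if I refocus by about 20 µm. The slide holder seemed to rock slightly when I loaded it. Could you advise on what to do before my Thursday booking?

Your slide was almost certainly tilted, so one side of the mosaic fell outside the focal plane. Both channels return when you refocus, which means the tracer is fine and you don't need to restain. A tilt of just half a degree shifts focus by about 20 µm over 2.3 mm.

Before Thursday, clean any dried mountant or nail polish from the slide's underside and edges, and check that no label or overhanging coverslip rests on the holder. Keep the slides dark at 4 °C.

At the microscope, reseat the insert until it no longer rocks, then clip the slide flat. Focus on DAPI at the four corners of your scan area and note the z positions, which should agree within a few microns. If they don't, rotate the slide 180 degrees. A slope that keeps its direction on the stage points to the holder, while one that follows the tissue points to the mounting. If the holder still rocks, have us level or replace it before you scan.

For any remaining slope, use a focus map with five to nine points, or a z-stack covering the whole range with about 10 µm to spare at each end. Run a quick DAPI preview first, keep last week's laser and gain settings, and reacquire the affected mosaics before counting cells.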